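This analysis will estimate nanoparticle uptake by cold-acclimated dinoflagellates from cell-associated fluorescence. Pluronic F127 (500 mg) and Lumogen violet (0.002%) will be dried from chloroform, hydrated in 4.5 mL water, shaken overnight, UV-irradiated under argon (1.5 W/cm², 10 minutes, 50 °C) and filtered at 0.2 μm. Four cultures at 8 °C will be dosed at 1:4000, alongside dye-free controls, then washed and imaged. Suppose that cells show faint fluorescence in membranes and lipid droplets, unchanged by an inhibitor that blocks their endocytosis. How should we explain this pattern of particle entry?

The microscope reports where Lumogen violet is, and that marks particles only while the dye stays inside them. Pigments and other cell constituents could supply faint fluorescence, but the dye-free controls measure that background. Any excess in membranes and droplets is therefore probably dye, which leaves the question of whether it still had a carrier when it reached the cells.

F127 forms micelles because its poly(propylene oxide) block dehydrates on warming. Even the roughly 10% stock needs about 17 °C to form them, and dilution raises that threshold. Dosing at 1:4000 gives about 0.0025% polymer, orders of magnitude below the concentration needed at 8 °C. Salt in a marine medium favours assembly, but is very unlikely to close that gap. Unless covalently stabilised, the micelles will rapidly separate into single chains and release their dye.

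The UV step might appear to provide that stabilisation. However, ordinary F127 has no polymerisable groups, and the recipe contains no crosslinker. Incidental photochemistry is unlikely to bind enough chains together to preserve a dye-retaining core. With no particles present at all, the hydrophobic dye would partition into membranes and collect in lipid droplets, giving a faint signal unaffected by blocking endocytosis. That matches the whole observation without requiring particles to cross a membrane directly.

The pattern is best explained as passive staining by dye released from disassembled micelles, so it cannot be used to estimate particle uptake or identify an entry route. Measuring uptake requires stabilised particles, for example with pentaerythritol tetraacrylate polymerised in the core, and preferably a covalently attached dye, since even crosslinked cores can swell and leak in the cold. Dye retention should be checked by ultrafiltration after dilution into medium at 8 °C. A matched free-dye control should also be included, and will probably reproduce the present pattern.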